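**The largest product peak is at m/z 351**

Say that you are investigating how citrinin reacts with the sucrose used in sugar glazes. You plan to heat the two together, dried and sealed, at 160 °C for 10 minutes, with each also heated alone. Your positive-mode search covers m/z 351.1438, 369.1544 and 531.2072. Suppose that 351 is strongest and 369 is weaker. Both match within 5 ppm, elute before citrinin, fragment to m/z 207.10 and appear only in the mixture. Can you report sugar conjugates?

**Diagnosis.** Yes, this is the expected pattern. The 351 signal leads when citrinin is heated with sucrose or glucose, whereas 369 leads in starch digests.

Citrinin experiments can mislead when methyl glucoside is used to represent starch, since it increases citrinin loss with no more than traces of identifiable conjugates. They can also mislead when the search covers only the intact ester. Here, sucrose is itself the subject of the work, and your mass list already allows for the loss of CO₂. Your experiment therefore answers the question that you are asking.

**Action.** Keep the preparation as it is. Assign 369.1544 to protonated C₁₈H₂₄O₈, corresponding to citrinin plus one hexose, less water and CO₂. Assign 351.1438 to protonated C₁₈H₂₂O₇, which has lost one more water molecule. Integrate both peaks and record their retention times, mass errors and shared fragment, together with their absence from the separately heated ingredients. Report them by formula as citrinin–sugar conjugates formed on heating with sucrose, with 351 as the leading signal.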